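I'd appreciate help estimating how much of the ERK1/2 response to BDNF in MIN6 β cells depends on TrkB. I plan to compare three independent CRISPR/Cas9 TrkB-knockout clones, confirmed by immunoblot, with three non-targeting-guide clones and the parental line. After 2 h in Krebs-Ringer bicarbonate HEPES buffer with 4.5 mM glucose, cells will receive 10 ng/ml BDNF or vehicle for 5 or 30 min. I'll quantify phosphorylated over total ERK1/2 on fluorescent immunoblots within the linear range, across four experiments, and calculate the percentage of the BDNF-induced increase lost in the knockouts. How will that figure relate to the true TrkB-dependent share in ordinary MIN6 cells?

Your figure should be a good estimate of the TrkB-dependent share at this dose and these times, within experimental and clonal scatter. I would expect most or all of the response to disappear, because 10 ng/ml BDNF is roughly 0.4 nM and TrkB is its main route to ERK1/2.

The figure would be too high if editing or cloning had weakened ERK1/2 activation generally. For that to mislead you, though, a substantial defect would have to arise in three independent knockouts while sparing three control clones that went through the same Cas9 exposure and selection. That is unlikely. A clonal quirk would show as disagreement among the knockouts, and an effect of the procedure itself would show as a gap between the non-targeting clones and the parental line. Agreement between those controls is what lets you extend the result to ordinary MIN6 cells.

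For each clone and experiment, subtract the time-matched vehicle phospho/total ratio from the BDNF ratio. The percentage lost is then 100 × (1 − mean knockout increase / mean non-targeting increase). Calculate it separately for 5 and 30 minutes, show the individual clones, and treat clones as the biological replicates when estimating the confidence interval. The estimate will be less precise at 30 minutes if the control response has faded by then. A loss of 90%, for example, would mean that about 90% of the normal response requires TrkB.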